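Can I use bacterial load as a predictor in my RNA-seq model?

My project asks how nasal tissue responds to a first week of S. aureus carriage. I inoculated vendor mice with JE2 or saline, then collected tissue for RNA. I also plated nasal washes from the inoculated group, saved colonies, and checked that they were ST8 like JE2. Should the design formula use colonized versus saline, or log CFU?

Best answer: Both predictors could be wrong until you know where those colonies came from. Mice can come from the vendor with ST8 S. aureus already in the nose, and it may be the only strain you recover. Your apparently successful week of JE2 carriage could really be long-standing resident carriage, which the saline group might share.

Run spa typing on the JE2 stock and about 14 randomly chosen colonies per mouse, or as many as you saved. Another type points to another strain. The same type is encouraging, but without samples from before dosing you still need whole-genome comparison or a validated JE2-specific marker. Label only confirmed animals as JE2-colonized, and calculate their load as total CFU times the proportion of colonies confirmed. Analyze mice with other strains separately, and culture any suitable material left from the controls.

There is too little evidence to say how likely this is in your batch. To claim a response to new carriage, repeat with nasal and fecal screening of each shipment before dosing, drop carrier cages, and verify that separately housed saline mice stay negative.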